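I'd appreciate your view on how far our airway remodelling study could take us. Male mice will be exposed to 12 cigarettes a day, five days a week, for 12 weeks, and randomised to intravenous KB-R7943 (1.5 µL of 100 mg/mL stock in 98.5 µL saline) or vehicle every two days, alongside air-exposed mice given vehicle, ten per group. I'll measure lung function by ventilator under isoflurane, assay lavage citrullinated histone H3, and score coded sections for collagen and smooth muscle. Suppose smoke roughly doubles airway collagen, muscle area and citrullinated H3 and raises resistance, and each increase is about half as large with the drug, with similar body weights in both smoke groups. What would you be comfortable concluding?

Let's put air at 1, smoke at 2 and smoke plus drug at 1.5. We have randomised animals, a vehicle comparison and coded sections, with structure and function moving together. Similar body weights argue against gross toxicity or reduced feeding explaining the improvement.

We might first wonder about isoflurane, which dilates airways and could compress differences in resistance. Every group receives it, though, and a brief terminal anaesthetic cannot halve the collagen and muscle accumulated over 12 weeks. We can set that aside.

Now we work out the dose. Each injection contains 150 µg, roughly 6 mg/kg for a 25 g mouse. Spread through body water, that would be roughly 20 µM before binding and clearance. KB-R7943 inhibits reverse sodium-calcium exchange at low micromolar concentrations, but affects TRPC channels, other ion channels and mitochondrial function over an overlapping range. Those actions could plausibly contribute. They leave the treatment effect intact while limiting what we can say about its target.

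Then we draw the tempting arrow from neutrophil extracellular traps to remodelling. Lavage citrullinated H3 is a reasonable marker of trap burden, but it could halve because fewer neutrophils arrive or because each releases less. The drug could also act directly on smooth muscle or fibroblasts. All of these routes could give us the same pattern.

We can comfortably conclude that KB-R7943, given during exposure, attenuates smoke-induced airway remodelling and the rise in resistance by about half in male mice, alongside a smaller rise in a trap-associated marker. That is partial prevention, and it does not show reversal of established disease. It is consistent with NCX1-driven trap formation contributing to remodelling. To claim that mechanism, we would want lavage neutrophil counts, direct evidence of traps, and neutrophil-specific NCX1 deletion that reproduces the protection and leaves little further benefit from the drug.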